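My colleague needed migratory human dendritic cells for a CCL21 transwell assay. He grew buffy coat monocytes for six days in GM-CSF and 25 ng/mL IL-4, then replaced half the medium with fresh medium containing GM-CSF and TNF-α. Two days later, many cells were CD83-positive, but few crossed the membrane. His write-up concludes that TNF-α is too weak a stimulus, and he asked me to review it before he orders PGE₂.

That conclusion is premature, because changing half the medium left IL-4 behind. IL-4 opposes TNF-α maturation, and as little as 1 ng/mL reduces CCR7, the receptor for CCL21, even when cells display CD83. He should pellet the next batch of immature cells, wash them two or three times in plenty of plain RPMI, and mature them for 48 hours in fresh serum-containing medium with only 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Comparing CCR7 and migration with same-donor cells kept in IL-4 will show how much he recovers.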